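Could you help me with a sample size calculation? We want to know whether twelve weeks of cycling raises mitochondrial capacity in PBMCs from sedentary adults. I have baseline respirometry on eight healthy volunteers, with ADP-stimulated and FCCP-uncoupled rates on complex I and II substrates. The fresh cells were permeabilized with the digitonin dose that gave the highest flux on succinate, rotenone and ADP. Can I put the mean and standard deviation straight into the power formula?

Validate the dose first, because it can distort both numbers. In PBMCs that titration is biphasic, and its peak is an overdose that pushes uncoupled capacity (E) below ADP-stimulated capacity (P). Run your full protocol on healthy cells at 2, 3, 4, 5 and 6 µg digitonin per million cells in separate chambers. Choose the dose where E/P is nearest 1 and both rates stay high. Too little underestimates P, while too much depresses E, then both. Supporting evidence is limited, so confirm with another donor. If the dose changes, collect new baselines before calculating power.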